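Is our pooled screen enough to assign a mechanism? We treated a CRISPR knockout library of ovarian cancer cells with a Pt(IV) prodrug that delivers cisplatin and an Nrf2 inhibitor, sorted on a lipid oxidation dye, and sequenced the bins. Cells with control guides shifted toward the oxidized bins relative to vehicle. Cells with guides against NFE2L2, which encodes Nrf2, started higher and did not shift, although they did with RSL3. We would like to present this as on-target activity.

The screen cannot show that by itself, because it also picks up genes needed to activate your compound. NFE2L2 could be both kinds of hit. Losing it can restrict cystine import and slow Pt(IV) reduction, leaving both payloads attached. That can coexist with a raised baseline, and RSL3 merely shows that the dye was not saturated.

Make separate knockout and control populations. Give each vehicle, prodrug, cisplatin, inhibitor, and the two free drugs combined, at matched concentrations. Cisplatin needs no reduction, so if it shifts the knockout when the prodrug cannot, suspect delivery or activation.

Then run the decisive comparison at several times, measuring total cellular platinum for uptake and intact prodrug and free inhibitor by LC-MS for release. Reduced release with similar uptake identifies an activation defect. If neither differs, your on-target interpretation gains support.

Don't substitute a glutathione kit, since protein cysteines can carry out the reduction. Different groups get different answers on what Pt(IV) activation requires, so treat this as a possibility to check in your cells.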